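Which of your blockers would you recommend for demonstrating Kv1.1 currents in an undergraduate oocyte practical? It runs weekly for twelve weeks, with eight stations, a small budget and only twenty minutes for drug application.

I'd use tetraethylammonium chloride (TEA). Kv1.1 is unusually sensitive to external TEA, with half block at roughly 0.3 to 0.5 mM. It is cheap, stable in solution, and acts and washes out about as fast as you can exchange the bath, so students can see block and recovery within twenty minutes.

Make a 1 M stock and dilute it into ND96 each week at 0.1, 0.3, 1, 3 and 10 mM. At 10 mL of each per station, all 96 station sessions use under 3 g, so a 25 g bottle is ample. Keep the powder tightly capped because it absorbs water.

Hold the oocytes at -80 mV and step to +20 mV for 200 ms every ten seconds. Allow three minutes for baseline, two per concentration and five for washout, which leaves two spare. Students can then plot the fraction of current remaining and estimate an IC50. Titrate the cRNA before term to give about 2 to 5 microamps, since very large currents clamp poorly and distort the curve. Inject spare oocytes each week, and keep some uninjected ones to show the background current.

If subtype selectivity is the lesson, dendrotoxin-K is the better choice, because TEA also blocks several other potassium channels. It costs much more and washes out slowly, so I'd use it for a single demonstration, at 10 to 100 nM with 0.1% BSA in a small bath. The other cheap option, 4-AP, is useful for teaching state-dependent block, but it is more toxic and slower to wash in and out of oocytes.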